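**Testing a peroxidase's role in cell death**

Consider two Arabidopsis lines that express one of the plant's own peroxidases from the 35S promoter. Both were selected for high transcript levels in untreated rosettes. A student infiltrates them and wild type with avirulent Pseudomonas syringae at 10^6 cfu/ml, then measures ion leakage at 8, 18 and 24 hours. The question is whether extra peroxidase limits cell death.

A hasty reading of similar leakage curves would dismiss the peroxidase, although the genotypes might have contained similar amounts during the assay. Infection can induce the native gene until the transcript gap closes. Meanwhile, 35S output may decrease, persist or increase. Evidence for a decrease is limited, and laboratories differ for unexplained reasons, so each construct needs checking.

The essential measure is to cut expression samples from the leaves used for leakage, at all three times. Include untreated starting material and time-matched mock leaves for all three genotypes. Quantify total peroxidase transcript and protein, native plus transgenic, against references shown to be unaffected by infection. A second 35S reporter is unsuitable.

At each time, divide the infected transgenic level by the infected wild-type level to obtain overexpression. Divide it instead by the mock transgenic level to obtain retention, which shows how infection changed the line.

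Interpret leakage as a test of extra peroxidase only at times when the excess is confirmed. Untreated rosettes can exaggerate or underestimate that excess.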